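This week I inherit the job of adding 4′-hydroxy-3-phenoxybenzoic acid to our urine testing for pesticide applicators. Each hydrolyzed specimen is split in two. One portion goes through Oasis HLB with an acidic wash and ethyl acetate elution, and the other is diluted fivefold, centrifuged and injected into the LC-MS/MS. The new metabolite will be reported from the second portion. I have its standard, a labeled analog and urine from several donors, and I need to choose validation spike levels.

Budgeting for a tenfold extraction loss would put my spikes far too high. That loss can occur when a phenolic acid like this one is loaded on HLB, washed with acid and eluted with ethyl acetate, and in that case I would compare sorbents before setting any levels. But my portion is only diluted, spun and injected. It never touches the cartridge, so there is no sorbent to compare, and the ordinary validation applies.

1. I'll optimize the transitions with the solvent standard and confirm that the peak elutes well clear of the salts at the start of the run.
2. I'll inject reagent blanks and unspiked urine from each donor to look for interfering peaks and native metabolite. Where the metabolite is already present, I'll use the labeled analog to assess response.
3. I'll spike prepared samples of both dilute and concentrated urine, then divide each area by that of a solvent standard at the same concentration. This gives the matrix factor, which still matters because urine can suppress ionization without any extraction.
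4. I'll estimate the quantitation limit from the response in urine, allowing for the fivefold dilution, and confirm that it is low enough for the exposures we need to report.
5. I'll prepare calibrators across the expected range, adding the same amount of labeled analog to every calibrator and sample. Validation spikes will go at the quantitation limit, at about three times that limit, in the middle of the range and near the top.
6. I'll run replicates at each level on separate days to check accuracy and precision, and finish with our usual carryover and stability checks.

The cartridge procedure for the other portion can stay as it is. I'll start on the stock solutions tomorrow.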